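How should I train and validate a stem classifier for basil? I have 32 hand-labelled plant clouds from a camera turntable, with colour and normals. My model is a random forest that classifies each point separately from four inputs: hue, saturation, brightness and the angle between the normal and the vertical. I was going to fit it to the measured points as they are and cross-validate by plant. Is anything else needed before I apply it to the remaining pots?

Your plan is sound. There is a similar situation that needs more care: a network such as PointNet++, given coordinates from only a few dozen plants, can overfit badly, probably by learning their particular positions. Scattering its training coordinates by roughly 4-11% of plant height, while preserving colour and normals, can help much more than realistic noise does.

However, none of your four inputs is a position, and your forest does not group neighbouring points. Moving the coordinates while preserving colour and normals would give it exactly the same input table. Go ahead in the ordinary way.

1. Reserve about six plants for a final test, covering the range of sizes you grow. Make no tuning decisions with them.
2. Calculate the four features from the measured clouds, using the same colour calibration and normal estimation settings throughout.
3. Divide the other plants into five folds. Keep all points from a plant together, because neighbouring points are so alike that splitting them would flatter the model.
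4. Within each training fold, sample a similar number of points per plant. If stem points are scarce, try class weights. Keep the natural class proportions in the validation plants.
5. Compare a few values for tree depth and minimum leaf size. Select on stem F1, which is 2TP / (2TP + FP + FN), where TP counts correctly identified stem points, FP counts other points called stem, and FN counts missed stem points. Overall accuracy would mostly reflect the foliage.
6. Refit on all the development plants, score the reserved ones, and inspect their predicted labels. If they are good enough for your purpose, process the remaining pots under the same lighting.

Revisit coordinate noise only if you later adopt a model that uses point positions.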